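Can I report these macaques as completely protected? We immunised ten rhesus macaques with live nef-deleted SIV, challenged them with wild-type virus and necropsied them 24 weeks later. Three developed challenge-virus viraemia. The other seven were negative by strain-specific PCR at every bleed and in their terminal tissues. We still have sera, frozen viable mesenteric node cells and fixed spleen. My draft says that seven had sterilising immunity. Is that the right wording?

Test the seven for Nef-specific T cells and wild-type Nef protein before choosing your wording. Challenge virus can infect and then be suppressed or cleared, leaving PCR negative. Your vaccine lacks most of Nef, so the missing portion, or immune memory of it, points to the challenge virus.

1. Complete vaccine-specific and challenge-specific PCR on serial plasma, tissue DNA and cell-associated RNA, reserving viable cells. Confirm that the vaccine has not repaired its deletion, which would invalidate the marker. Compare anti-p27 titres before and after challenge. Flat titres do not exclude controlled infection.

2. Stimulate node cells with Nef 15-mers overlapping by 11 residues, at 5 µg/ml for about 14 hours, with costimulation and a secretion inhibitor. Crucially, omit any fragment the vaccine retains, or vaccination alone could give a response. Stain for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

3. Subtract the medium-only percentage from the stimulated percentage for each cytokine combination. Begin with a 0.01% cutoff, raising it if events are few or negative controls exceed it. Ideally, use vaccinated, unchallenged controls plus pre-challenge cells.

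4. Stain spleen with an antibody specific for wild-type Nef. Score it blind against uninfected, vaccine-only and challenge-only tissue. Staining may be diffuse, with few foci. Test T cells even if it is negative, because memory can outlast antigen.

5. Report confirmed challenge viraemia as overt superinfection. List aviraemic animals with reproducible Nef responses, staining or trace challenge nucleic acid separately, as probable controlled or cleared infection. Reserve "no evidence of infection" for valid negatives throughout, with no antibody boost. Otherwise negative animals with missing or borderline results are indeterminate.

The supporting evidence is thin, and sensitivity and specificity are unknown, so check your controls and look for agreement between assays. Traces do not establish ongoing replication, and their absence does not prove sterilising immunity.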